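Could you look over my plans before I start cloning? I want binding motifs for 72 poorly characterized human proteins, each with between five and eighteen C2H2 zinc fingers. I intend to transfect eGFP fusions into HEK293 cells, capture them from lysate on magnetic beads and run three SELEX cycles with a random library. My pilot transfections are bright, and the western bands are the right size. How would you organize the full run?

Change the protein source to wheat germ extract. For these arrays, expect motifs from about half, roughly three times the yield from lysate. The ratio is uncertain, so check it by running a few matched constructs, including known binders, from both sources together. Your pilot only demonstrates expression, and preparations that give no motif usually look just as good.

Clone into an SP6 wheat germ vector with N-terminal eGFP, adding array-only versions of the large proteins. Allow 5 µL of high-yield coupled transcription-translation reaction per selection per cycle. For each selection, load anti-GFP antibody onto 1 µL of protein G bead slurry. Block beads and plates with BSA for 15 minutes, wash, capture protein for an hour at room temperature and wash again.

Bind the library for an hour in mild, zinc-supplemented buffer with about 140 mM KCl at pH 7, then wash extensively. Follow each amplification with one extra cycle using fresh primers and nucleotides, then mung bean nuclease to suppress single-stranded artifacts.

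Confirm motifs independently or by replication, and save your HEK293 cells for rescuing failures.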